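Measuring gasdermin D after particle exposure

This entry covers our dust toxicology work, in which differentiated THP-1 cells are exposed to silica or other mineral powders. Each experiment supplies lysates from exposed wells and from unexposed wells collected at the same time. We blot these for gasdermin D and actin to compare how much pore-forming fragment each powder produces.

1. Make a reference from differentiated THP-1 cells using 100 ng/mL LPS for four hours, followed by 20 µM nigericin for 30 minutes. This supplies the canonical fragment.

2. Include it on every gel. With mycobacteria, these cells can show two bands near 30 kDa that react with different antibodies, although only the upper matches the reference. A ladder or second antibody therefore cannot establish identity. That evidence is narrow, so check each powder without presuming a doublet.

3. Load 20 µg per lane on 12% Bis-Tris, run well, and avoid long exposures. Bands 1–2 kDa apart merge easily.

4. Select the band level with the reference. When unsure, combine both lysates in one lane, which removes differences in migration between lanes.

5. Measure that band alone, recording others as unassigned, because pooling inflates the result. Divide exposed band/actin by unexposed band/actin, or report band/actin if the control is at background.

6. Describe the outcome as cleavage. Attributing cell death to gasdermin D requires a separate death assay with knockout or inhibition.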